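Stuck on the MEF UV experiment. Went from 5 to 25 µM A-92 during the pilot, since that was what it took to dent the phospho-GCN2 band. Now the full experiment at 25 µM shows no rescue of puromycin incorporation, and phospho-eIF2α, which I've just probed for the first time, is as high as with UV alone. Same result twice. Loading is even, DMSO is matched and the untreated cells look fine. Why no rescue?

My best bet is that 25 µM A-92 is itself driving eIF2α phosphorylation. A-92 can block eIF2α phosphorylation at doses that leave GCN2 autophosphorylation largely intact, so chasing that band may have taken you past a working dose. It can also activate PERK in this concentration range, so you could be inhibiting GCN2 while another kinase takes over. The possibilities, likeliest first, are:

1. The dose is too high. A-92 alone would then raise phospho-eIF2α and lower puromycin incorporation, which untreated and DMSO controls cannot reveal. Choose the lowest dose that prevents the UV-induced rise in phospho-eIF2α without raising it in unirradiated cells, even if phospho-GCN2 stays strong.

2. GCN2 is still active, though a persistent phospho-GCN2 band alone doesn't establish that. Pretreat for an hour, keep the drug present through recovery and labelling, and use the lowest UV dose that roughly halves translation.

3. Your UV conditions bypass GCN2. High doses or long recoveries can recruit other stress responses, and RNA damage stalls ribosomes directly. Reduce the UV and harvest at 30 to 60 minutes.

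One experiment should narrow this down. Run 0, 1.25, 2.5, 5, 10 and 25 µM A-92, each with and without UV, at your current timing. Add a second 25 µM pair with the PERK inhibitor GSK2606414 at about 100 nM, since micromolar doses can activate GCN2. Blot for puromycin, phospho and total eIF2α, phospho-GCN2 and PERK, with a thapsigargin lane as the reference for the PERK mobility shift.

If A-92 alone raises phospho-eIF2α and the PERK inhibitor prevents it, you have your explanation. If the drug alone is quiet, test it against an hour of 100 nM halofuginone, which activates GCN2. Failure to block that rise in phospho-eIF2α suggests incomplete inhibition, while a clean block points to your UV conditions.

Your original 5 µM may have been working. The mismatch between the two bands may not hold in every system, so check any leftover pilot lysates for phospho and total eIF2α. If the titration shows no usable window, try GCN2iB at around 1 to 3 µM (low nanomolar doses can activate GCN2), or use Gcn2 knockout MEFs with matched controls. Expect only partial rescue even then, because some UV repression is independent of eIF2α.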